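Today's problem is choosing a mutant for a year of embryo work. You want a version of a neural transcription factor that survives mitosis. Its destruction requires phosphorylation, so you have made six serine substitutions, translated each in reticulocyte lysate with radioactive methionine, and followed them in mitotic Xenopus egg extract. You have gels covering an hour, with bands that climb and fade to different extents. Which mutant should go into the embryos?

Most people would pick whichever leaves the most signal. But lysate kinases may have phosphorylated these proteins during translation. If moderate phosphorylation triggers destruction and heavy phosphorylation protects, that head start helps molecules escape. Your winner might simply be the mutant that the lysate modified most.

So before ranking, split each translation, including wild type. Leave one portion untreated. Incubate another with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Soluble enzyme would carry over and disturb the extract. Pass both portions through desalting spin columns, which remove beads and free methionine.

Add 2 µL of each to 18 µL of the same extract at 25°C and sample for an hour. Sum all forms of the protein and divide by the sum at time zero. If treatment delays the top band and leaves less protein, rank the treated preparations. If nothing changes, drop it.

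This behaviour is documented for just one factor and is unproven in cells, so confirm your candidate's stability in embryos early.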